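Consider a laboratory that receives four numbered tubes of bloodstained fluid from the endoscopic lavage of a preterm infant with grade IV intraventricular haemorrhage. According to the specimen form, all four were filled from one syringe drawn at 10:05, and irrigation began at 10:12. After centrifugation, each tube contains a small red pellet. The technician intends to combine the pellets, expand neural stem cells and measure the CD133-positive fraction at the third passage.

Sets of tubes arise either when staff sample successive stages of an operation or when they divide one specimen for transport. In the former case, pooling can reduce purity, because irrigation fluid produces cultures much poorer in CD133-positive cells than the initial cerebrospinal fluid. Here, the times show that the single source syringe was drawn before irrigation, so every tube contains the same undiluted material. The technician should combine the pellets as intended, plate them on Matrigel in neural stem cell medium, and replace the medium after 24–48 hours.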